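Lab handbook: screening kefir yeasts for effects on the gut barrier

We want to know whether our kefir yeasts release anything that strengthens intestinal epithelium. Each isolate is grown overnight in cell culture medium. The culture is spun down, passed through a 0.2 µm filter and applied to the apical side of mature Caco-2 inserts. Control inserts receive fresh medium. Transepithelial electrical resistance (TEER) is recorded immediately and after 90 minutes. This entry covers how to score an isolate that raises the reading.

Score these plates by TEER in the ordinary way.

1. Confirm what went onto the inserts. Live yeast raise Caco-2 resistance nonspecifically for about six hours, possibly by accumulating on the surface, and can conceal opening junctions. Such experiments need tracer flux. Our filter removes the yeast, so resistance is a suitable readout.
2. Match the control medium to the filtrate in pH and temperature, because either can shift the reading.
3. Subtract the resistance of a blank insert and multiply by membrane area. This isolates the monolayer's contribution in Ω·cm².
4. Calculate 100 × TEER at 90 minutes / TEER immediately after addition. Each insert then serves as its own baseline.
5. Compare these percentages with the medium controls across independent cultures, since handling alone causes drift.
6. Record a reproducible rise above control as tightening of the barrier to ions by that filtrate. No dye assay is needed to accept it. Keep the claim to the filtrate, because the living isolate may act differently.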